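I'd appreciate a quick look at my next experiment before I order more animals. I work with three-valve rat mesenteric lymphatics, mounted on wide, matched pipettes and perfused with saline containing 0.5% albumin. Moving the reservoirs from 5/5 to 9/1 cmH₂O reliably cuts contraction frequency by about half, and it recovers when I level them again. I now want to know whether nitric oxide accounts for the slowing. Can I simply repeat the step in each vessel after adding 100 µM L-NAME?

Yes, run it as you propose. The concern with three- or four-valve segments is that they usually ignore gradients of 4 cmH₂O or less, probably for lack of shear, leaving nothing for a blocker to remove. Adding luminal arginine brings out a response, but it competes with L-NAME and forces you into separate groups. Your vessels already slow reliably and reversibly in ordinary perfusate at your 8 cmH₂O gradient, so you need neither the supplement nor shorter segments.

Record baseline and flow for two minutes each, then level the reservoirs. Allow up to ten minutes for amplitude to return to at least 75% of its starting value. Add 100 µM L-NAME to the bath for 20–30 minutes, record a new baseline, and apply the identical step. Divide frequency during flow by the corresponding baseline, and compare the two ratios within each vessel. Include some vehicle repeats to check for drift. If L-NAME moves the ratio towards one while vehicle does not, you have evidence that native nitric oxide contributes.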